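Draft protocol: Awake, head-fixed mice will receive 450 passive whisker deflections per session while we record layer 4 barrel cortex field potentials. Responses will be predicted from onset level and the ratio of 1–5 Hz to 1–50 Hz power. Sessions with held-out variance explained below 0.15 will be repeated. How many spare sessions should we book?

Comments: The pass mark depends on a setting taken over from anesthetized work. A measure built for other conditions can miss real signal, making sound data look poor. This narrow band may miss roughly a third of the predictable variance, probably because waking states differ at faster frequencies too. You would repeat usable sessions and overbook the rig.

In awake mice the band needs fitting before the failure rate is estimated:

1. Run a few initial sessions, reserving 30% of each for testing.
2. Try numerator bands with several lower limits starting at 1 Hz and upper limits from 5 to at least 40 Hz. Expect the best near 1–27 Hz.
3. Select each session's band by five-fold cross-validation within its training trials.
4. Apply the pass mark to the resulting test score, and book spares according to the fraction that still fails.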